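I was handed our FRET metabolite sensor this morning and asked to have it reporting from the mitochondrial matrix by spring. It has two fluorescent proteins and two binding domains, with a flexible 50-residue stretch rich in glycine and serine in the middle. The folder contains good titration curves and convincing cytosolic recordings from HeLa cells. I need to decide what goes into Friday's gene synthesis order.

I should order shorter linkers, say 30 and 40 residues, beside the original 50, all behind one standard presequence. Simply tagging our existing sensor is risky, because a long flexible linker can work in the cytosol yet prevent organelle targeting. NTRC–roGFP2 accumulates in mitochondria with 30 residues but not with 45. That is thin evidence from a different sensor, so I will image each variant against a mitochondrial marker. I will also repeat the titrations, since excessive shortening could hinder domain contact. Stronger presequences and new linker compositions can wait.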